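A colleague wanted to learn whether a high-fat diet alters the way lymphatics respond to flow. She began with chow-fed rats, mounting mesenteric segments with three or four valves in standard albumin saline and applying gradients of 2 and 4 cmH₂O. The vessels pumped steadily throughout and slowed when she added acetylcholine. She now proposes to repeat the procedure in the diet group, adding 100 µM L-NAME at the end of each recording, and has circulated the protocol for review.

This protocol cannot reveal a lost flow response, because the controls have none to lose. That is normal for long segments at these gradients, even when acetylcholine works, and probably reflects low shear.

She should switch both groups to two-valve segments, after confirming that her controls then respond, as most should. Alternatively, 1 mM luminal L-arginine brings out inhibition in most healthy long segments, although she would be comparing enhanced responses. Because that supplement often overrides 100 µM L-NAME, her blockade experiments need their own unsupplemented two-valve vessels.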